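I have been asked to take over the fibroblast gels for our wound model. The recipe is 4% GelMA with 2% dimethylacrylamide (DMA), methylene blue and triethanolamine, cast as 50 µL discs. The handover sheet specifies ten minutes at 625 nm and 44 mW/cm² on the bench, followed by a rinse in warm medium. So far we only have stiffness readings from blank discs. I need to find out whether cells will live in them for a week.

The DMA worries me. Ten minutes can set a disc while leaving most of that monomer free, and its toxicity climbs with temperature. However fast I work, the warm rinse would heat cells that are still surrounded by it. So I'll cure and wash at 4 °C.

The lamp, moulds and medium go into the cold room beforehand. I'll dissolve the GelMA warm, cool it until it is just pipettable, add freshly harvested cells and cast. After curing, each disc gets two ten-minute washes in 3 mL of cold medium. Only after another medium change does it go to 37 °C.

First, though, I need new blanks. Cold slows curing and also sets gelatine physically, so they must survive an hour at 37 °C. Chilling stiffens some GelMA recipes, which means fixing my chilling time and repeating those stiffness readings.

The evidence for cold protection is narrow, so I'll include bench-cured controls and assess viability and spreading on days 0, 1 and 7. A moderate dip on day one needn't mean failure.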